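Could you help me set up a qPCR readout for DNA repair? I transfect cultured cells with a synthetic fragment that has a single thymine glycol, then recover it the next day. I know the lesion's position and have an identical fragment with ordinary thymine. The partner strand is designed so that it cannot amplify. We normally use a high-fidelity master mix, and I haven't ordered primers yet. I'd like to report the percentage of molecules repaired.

Order a test primer that covers the thymine glycol and finishes one base beyond it, and replace your mix with non-proofreading Taq. The primer's second-to-last base should be an A facing the lesion, and its last should pair with the lesion's 5′ neighbor on the template.

You might expect to stop short and let the damage stall the enzyme, but enough read-through occurs to mimic several percent repair. Covering the site doesn't bridge the obstacle. It makes the primer hard to extend, delaying damaged templates by around five or six cycles. Your high-fidelity enzyme would leave only about one, possibly because it trims the primer.

This placement hasn't been established across sequences, so try ends at −1, 0, +1 and +2 relative to the lesion on both pure fragments. Keep the widest separation that leaves the control amplifying efficiently.

For each sample, subtract the Ct of a lesion-free amplicon on the same molecule from the test Ct. Subtract the undamaged control's corresponding difference to get ΔΔCt. With near-perfect doubling, f = 2^(−ΔΔCt). Report 100(f − b)/(1 − b), where b is f for untreated damaged fragment.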